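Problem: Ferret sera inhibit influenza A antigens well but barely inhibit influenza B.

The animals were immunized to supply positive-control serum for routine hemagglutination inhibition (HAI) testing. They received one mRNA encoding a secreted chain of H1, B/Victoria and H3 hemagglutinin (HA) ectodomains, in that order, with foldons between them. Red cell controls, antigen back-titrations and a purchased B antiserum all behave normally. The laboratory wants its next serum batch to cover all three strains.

Suspect the position of B HA first. It can elicit poor HAI titers when another antigen precedes it in the chain. Foldons on both sides may look protective, but neither they nor long linkers reliably prevent the loss. B HA may need a free, correctly processed N-terminus, although that explanation is untested. The supporting evidence covers one B/Victoria strain in mice, so confirm the remedy in ferrets.

1. Move B HA to immediately after the signal peptide, followed by H3 and H1. This is the change that matters most. Influenza A HAs remain immunogenic downstream, and any further antigen should go at the C-terminus.
2. Retain whole ectodomains, joined by foldons with glycine-rich linkers on either side. There is no need to delete foldons merely because they repeat.
3. Use a long linker, such as 37 residues, after each foldon. Expect little from adjusting its length or adding a membrane anchor.
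4. Transfect cells and confirm that full-length protein reaches the medium. This establishes production, but potency still needs testing.
5. Immunize with the revised construct alongside separately encoded HAs, using the same schedule. Include the old fusion if you need to establish that order caused the fault.
6. Measure HAI against all three strains, since a rearrangement can affect an HA whose immediate neighbors have not changed.
7. For each strain, take the revised group's mean log2 titer minus the control's and call it d. The geometric mean titer ratio is 2^d. Raise 2 to each confidence limit of d to obtain the ratio's interval.

If an antigen still loses potency in the fusion, encode it on a second mRNA and formulate the two together. If the panel later needs a second B HA, let each B lead its own chain, paired with an influenza A HA.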